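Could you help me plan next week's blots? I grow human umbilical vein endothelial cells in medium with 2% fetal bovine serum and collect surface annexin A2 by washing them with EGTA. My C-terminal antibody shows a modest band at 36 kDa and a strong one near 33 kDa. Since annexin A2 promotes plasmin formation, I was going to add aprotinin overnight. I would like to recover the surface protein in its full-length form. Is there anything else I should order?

Use 30 µM chymostatin together with 0.66 µM α2-antiplasmin, present from the start of an incubation of up to 24 hours. Add the chymostatin fresh, because it is short-lived in water.

Your 33 kDa band may come mainly from a chymotrypsin-like activity, which can matter even at 2% serum. Plasmin appears to cut only about five residues away, giving a fragment of nearly the same size. Aprotinin may therefore barely change your blot, while chymostatin alone leaves plasmin free to cut.

Set up wells with no inhibitor, each inhibitor alone, and both. Elute with EGTA, resolve 30–36 kDa well, and load lysate of EGTA-stripped cells as your full-length reference. Look at position and sharpness as well as intensity, since a fragment that shifts or sharpens suggests that a second protease is still working. You have succeeded when only very faint signal remains below 36 kDa.

This advice rests on qualitative blots of one endothelial line, and the enzyme's serum origin is unproven. Test your serum and growth supplement with a chromogenic chymotrypsin substrate.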